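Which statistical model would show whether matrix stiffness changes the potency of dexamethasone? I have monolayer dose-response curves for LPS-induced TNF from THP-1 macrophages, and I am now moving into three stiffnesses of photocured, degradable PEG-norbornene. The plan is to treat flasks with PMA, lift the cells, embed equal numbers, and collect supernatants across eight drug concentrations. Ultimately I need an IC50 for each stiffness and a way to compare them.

Change the culture order before you collect data for any model. Macrophages lifted from plastic may survive photoencapsulation poorly, even at settings that are gentle on monocytes. Equal loading then tells you little about how many cells are secreting, and your IC50 could describe a weak signal from stressed survivors.

Embed the THP-1 cells undifferentiated, then treat the gels with 200 nM PMA for 72 hours. Wash at least twice and move to PMA-free medium before adding drug and LPS.

This recommendation rests on one soft formulation, near 2.6 kPa, and findings elsewhere are mixed, so pilot both orders in your materials. At every stiffness, count live and dead cells on days 1, 3, and 7. Compare CD11b and CD68 with plastic-differentiated cells and no-PMA gels too, because unequal maturation can imitate a stiffness effect.

Then divide TNF by viable cell number and fit a four-parameter logistic curve for each stiffness in each independent experiment. Compare the log IC50 values by ANOVA, with experiment as a blocking factor, and report potency ratios with confidence intervals.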